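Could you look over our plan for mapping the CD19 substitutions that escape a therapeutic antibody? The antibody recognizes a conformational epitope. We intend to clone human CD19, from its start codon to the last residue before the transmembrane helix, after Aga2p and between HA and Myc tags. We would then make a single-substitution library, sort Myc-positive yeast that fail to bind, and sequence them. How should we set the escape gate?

Settle the construct before setting any gate. Your design keeps the native signal peptide and 13 largely hydrophobic membrane-proximal residues. In this fusion, keeping them strongly lowers both tag signals and nearly abolishes conformational antibody binding, so even unmutated CD19 would look like an escape variant. These segments likely disrupt folding too.

1. Build four versions: your original, one lacking each segment, and P20 to P278, which lacks both.
2. Measure HA, Myc and antibody binding in three independent inductions. Removing both segments works best.
3. Expect trimmed wild type to display well but still bind near background, because the ectodomain itself has limited stability and folding.
4. Randomly mutagenize the trimmed gene, at about three nucleotide changes per copy, and sort for binding relative to display. Expect roughly tenfold or greater signal.
5. Check that heating the cells lowers binding, and favor variants with changes away from the suspected epitope.

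Build the escape library on a trimmed, stabilized parent, and place the gate below that parent's binding at matched Myc signal.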